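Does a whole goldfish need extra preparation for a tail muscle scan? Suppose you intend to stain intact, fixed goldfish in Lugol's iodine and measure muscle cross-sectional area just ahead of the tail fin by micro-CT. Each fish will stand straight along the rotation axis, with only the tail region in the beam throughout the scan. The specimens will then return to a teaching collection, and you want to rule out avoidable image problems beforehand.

No extra dissection is needed for this arrangement.

The case that calls for more thought is a scan through an iodine-stained head. The eye lenses take up the stain strongly and can produce artefacts, an effect known only anecdotally from goldfish and bamboo sharks. For head scans, you would remove the lenses before staining and leave the eye cups in place. If the eyes had to be preserved, you would first scan a stained spare with and without its lenses to see whether the target region changed.

Here, only the tail is in the beam. The rays that form your image never pass through a lens, however much iodine it holds. Cutting the eyes would damage a teaching specimen without improving the measurement, and a comparison on a spare head would tell you nothing about the tail.

Follow the ordinary procedure.

1. Stain the fish intact using your normal whole-body protocol. Keep the concentration and timing consistent between comparable specimens, because iodine staining shrinks soft tissue and so affects area.
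2. Take a quick scan of the tail when you change the solution. Continue staining if the muscle nearest the backbone is still faint compared with the outer layers.
3. Blot off excess stain and secure the fish in a closed tube, so that it cannot shift or dry out during the scan.
4. Preview a full rotation to confirm that the whole width of the tail region stays within the field of view.
5. Scan with your usual settings and inspect the slices for sharp muscle boundaries and reasonably even contrast.
6. Measure at the same anatomical landmark in every fish, in a plane perpendicular to the backbone, since an oblique slice exaggerates the area.

Leave the eyes alone and go ahead with the tail scans as planned.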